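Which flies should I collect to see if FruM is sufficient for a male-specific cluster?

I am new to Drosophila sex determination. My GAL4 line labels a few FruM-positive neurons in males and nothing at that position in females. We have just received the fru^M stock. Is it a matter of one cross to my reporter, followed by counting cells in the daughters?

Collect fru^M/fru^4-40 females, which means building the fru^4-40 deficiency into your reporter stock beforehand. Third-chromosome transgenes may need recombining with it.

The single cross yields fru^M/+, which can understate FruM's role. Male-specific Tk-GAL4 neurons are fully specified in females with fru^M over the deficiency, but only partly with fru^M over wild type, despite one FruM-producing copy in each. This is established for just that class, so run both genotypes separately to see how yours behaves.

For controls, use females lacking fru^M and +/+, +/fru^4-40 and fru^M/fru^4-40 males. Necessity is tested with fru^F/fru^4-40 males. Avoid labeling with fru^FLP, which is itself a hypomorphic fru allele. Otd-nls:FLPo is an alternative for brain neurons.

Recognize the cells by their arbors and FruM staining, note faint ones, and compare hemibrain counts by ANOVA and Tukey's test. Back that up with projection volumes from registered tracings.

Recovery over the deficiency implicates the allele combination. A remaining gap could reflect doublesex, since clusters that need it, like P1, are not masculinized in either genotype.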